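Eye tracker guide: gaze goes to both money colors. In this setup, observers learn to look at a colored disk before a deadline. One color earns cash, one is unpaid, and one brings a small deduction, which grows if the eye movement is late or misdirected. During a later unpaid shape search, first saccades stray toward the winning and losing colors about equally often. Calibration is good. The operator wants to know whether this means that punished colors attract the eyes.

**Likely cause.** A prompt look at the losing disk avoids the bigger deduction. Calculate the expected payment for a valid saccade minus that for a failed one. A positive answer means that training rewarded looking.

**Fix.** Train new observers with no payment or fine for late or misdirected saccades, whatever the color. A valid look at the loss disk should subtract 10¢ on 80% of occasions and add 10¢ on the remainder. Invert those proportions for gain and keep neutral unpaid. Announce only that the balance can rise or fall.

**If you fear that observers will quit.** People largely persist with manual responses under these rules. That is less certain for saccades, so pilot your deadline and inspect failures by color and block.

**If valid looks are uneven.** Select each target from the colors with the fewest valid looks so far, so that weaker capture cannot be blamed on fewer selections.

**Verify.** Observers might notice the disk peripherally and deliberately hold fixation. Have them explain their earnings, then test whether mentioning color predicts more loss capture. An absence of both capture and that relationship makes withholding less plausible without eliminating it.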